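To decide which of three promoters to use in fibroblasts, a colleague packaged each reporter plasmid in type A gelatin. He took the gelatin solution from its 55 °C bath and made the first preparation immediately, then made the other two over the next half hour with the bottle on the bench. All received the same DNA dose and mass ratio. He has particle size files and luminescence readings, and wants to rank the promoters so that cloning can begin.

The ranking should wait, because promoter identity is confounded with mixing temperature. The first plasmid met hot gelatin, while the others met a cooling solution. Assembly at 55 °C can more than double the diameter and greatly broaden the distribution, so differences in light output could reflect delivery.

He should dissolve fresh gelatin at 55 °C, then equilibrate it and every plasmid at 37 °C. For a 30:1 starting ratio, he should add 100 µg/mL DNA to an equal volume of 3 mg/mL gelatin, both in purified water, and vortex at full speed for one minute. Each batch should measure about 150–200 nm, with a polydispersity index near 0.2. If it clumps near zero zeta potential, he should shift the ratio and measure again.

To help the assembled particles last in medium, he should cycle them four times through 55 °C for 30 minutes and 0 °C for 5 minutes. These conditions rest on one gelatin, so he should verify temperature and ratio with his own. Once the batches match, he can repeat the promoter comparison.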